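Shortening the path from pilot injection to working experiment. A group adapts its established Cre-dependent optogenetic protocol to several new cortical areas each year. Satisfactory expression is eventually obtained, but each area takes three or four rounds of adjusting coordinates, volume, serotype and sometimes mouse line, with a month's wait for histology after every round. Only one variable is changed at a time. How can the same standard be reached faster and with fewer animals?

Replace the serial rounds with one parallel pilot, and answer each question with the fastest test available. Screen mouse lines first in the Allen transgenic and connectivity images or spare reporter tissue, since no injection adjustment fixes the wrong Cre pattern. For example, the layer 6 driver Ntsr1-Cre can label layer 5a in medial prefrontal cortex, though results are mixed, so confirm your founder line and check layers and axon targets in the pilot. Settle coordinates with dye injections and same-day sections.

Then cross two serotypes with two volumes, using each hemisphere separately. Six mice give three sites per condition. Use the actual opsin construct, and score cell bodies, because callosal axons cross over. Near the midline, use separate animals if spread could overlap.

Set pass criteria beforehand, and confirm light responses in pilot animals at the normal expression time. Log the results so that each new area starts from its closest match. One round plus a confirmation should usually suffice.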